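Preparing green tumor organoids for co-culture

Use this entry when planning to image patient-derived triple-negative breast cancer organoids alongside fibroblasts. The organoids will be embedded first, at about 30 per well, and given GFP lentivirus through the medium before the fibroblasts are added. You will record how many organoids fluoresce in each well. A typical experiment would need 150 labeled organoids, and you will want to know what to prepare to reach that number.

1. Plan to embed in equal parts Matrigel and 0.5 wt% alginate microgels. This choice matters most, because about nine tenths of these organoids take up the label in the composite, while set Matrigel alone lets the vector reach almost none.

2. At least three days ahead, make up 0.5 wt% alginate with 0.1 wt% calcium carbonate. Add pure acetic acid drop by drop at 1:500 and leave it stirring at 1,000 rpm overnight. The acid releases calcium, which crosslinks the alginate.

3. Run the gel in a blender for 60 seconds and put it through a 100 µm strainer to remove large pieces. Collect the particles at 20,000g for 20 minutes.

4. Hold them overnight in medium with 2 mM NaOH to neutralize the acid. Exchange into medium buffered with HEPES and bicarbonate for one more night so that they are ready for cells, then spin them down again.

5. Work out the wells by dividing the organoids required by the product of organoids per well and positive fraction. Begin with a fraction of 0.8–0.9. Here, 150 ÷ (30 × 0.8) is 6.25, so allow seven wells for the experiment.

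6. Mix packed slurry and Matrigel 1:1 at 4 °C, where Matrigel stays liquid. Do not raise the alginate content, since either 1 wt% particles or a 2:1 slurry-to-Matrigel ratio produces shorter, wider crypts in mouse intestinal organoids.

7. Seed the organoids and incubate at 37 °C for 5–10 minutes so that the gel sets before it is covered.

8. Add medium containing the lentivirus and leave it overnight. With a new stock, titrate the dose in extra wells. The gel needs no separate trial, because it is known to work for this organoid type.

9. Once GFP appears, count positive organoids, and score cells too if you need even labeling, since green organoids can contain unlabeled cells. When you have 150, add the fibroblasts.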